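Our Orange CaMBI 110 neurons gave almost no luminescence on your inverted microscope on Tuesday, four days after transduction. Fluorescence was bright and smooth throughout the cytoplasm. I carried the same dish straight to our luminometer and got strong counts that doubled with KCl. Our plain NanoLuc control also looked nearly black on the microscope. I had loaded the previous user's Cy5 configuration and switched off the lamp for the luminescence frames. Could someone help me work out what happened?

The Cy5 filters were almost certainly still in the light path. They typically pass about 660 to 740 nm, which excludes NanoLuc (peak near 460 nm) and most Orange CaMBI emission (near 590 nm). Your luminometer result shows that the cells, sensor and substrate are fine.

Test these in order on the NanoLuc control with fresh furimazine:

- Move the turret to an empty position and open any separate emission filter wheel. Luminescence needs no filter, and this will probably solve it.
- Send 100% of the light to the camera, and remove any analyzer or spinning disk from the path.
- Replace the inherited camera settings, since fluorescence exposures are usually too short. Start with 1 to 5 seconds, 4 × 4 binning and, on an EMCCD, a gain of 200 to 300. Autoscale the display.
- Use a high-NA objective, such as a 40×/1.3 oil with a glass-bottom dish, without extra magnification.

Focus in transmitted light, then darken the room and turn off any infrared autofocus. If the control stays black at 30 seconds but reads well in the luminometer, ask us to check the light path and camera with you.

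Once it is visible, image the neurons with fresh substrate, recording a minute of baseline before KCl. Save the settings as your own luminescence configuration.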